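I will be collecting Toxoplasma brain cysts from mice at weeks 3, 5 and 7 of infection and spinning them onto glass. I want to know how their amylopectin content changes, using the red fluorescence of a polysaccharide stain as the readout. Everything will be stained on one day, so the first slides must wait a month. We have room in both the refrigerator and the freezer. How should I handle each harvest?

Fix each harvest for 30 minutes in 4% paraformaldehyde in phosphate-buffered saline (PBS), then keep the slides in PBS at 4 °C until periodic acid–Schiff staining.

Cold alcohol may seem safer because glycogen leaches into water, but amylopectin granules are insoluble. Fixing and storing cysts in methanol at −20 °C weakens their fluorescence. Your trend would survive, but fixed thresholds would make the cysts look poorer in amylopectin.

No maximum holding time in PBS is established, so split one preparation and compare brief storage with a month's wait.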